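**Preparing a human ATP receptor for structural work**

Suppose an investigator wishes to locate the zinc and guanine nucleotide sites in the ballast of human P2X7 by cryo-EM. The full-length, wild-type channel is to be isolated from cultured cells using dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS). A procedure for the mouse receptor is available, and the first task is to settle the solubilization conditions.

The mouse procedure is an imperfect guide. In low-CHS preparations, the human receptor's cytoplasmic domain, ballast included, can be faint or absent from an otherwise well-resolved map. The mouse and rat receptors do not share this tendency, and its origin remains unresolved.

Solubilization in 40 mM DDM with about 17 mM CHS Tris salt produces human maps in which the domain is present. The investigator should therefore start with this mixture, which roughly doubles the mouse recipe's 8 mM CHS, and retain the mouse buffers for all later steps.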